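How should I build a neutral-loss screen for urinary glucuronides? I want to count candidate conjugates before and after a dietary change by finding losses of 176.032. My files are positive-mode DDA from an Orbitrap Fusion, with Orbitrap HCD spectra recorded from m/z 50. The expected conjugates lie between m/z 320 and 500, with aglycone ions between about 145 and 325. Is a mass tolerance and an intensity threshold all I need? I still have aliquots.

Check the acquisition before counting anything. Your screen needs a detectable aglycone ion, and a Fusion tends to miss HCD fragments above about five times the scan's first mass. With a start of 50, aglycones above roughly m/z 250 may be faint or absent. Your count would then favor small conjugates, and lowering the threshold cannot restore unrecorded peaks.

Experience varies between laboratories, so test your instrument. Take glucuronide standards with light, intermediate and heavy aglycones, and acquire each with first masses of 50, 70, 85 and 100. Leave collision energy and ion filling alone. If the heavy aglycone and remaining precursor grow in absolute intensity as the start rises, your existing files are probably biased.

In that case, reinject using the lowest start that preserves those ions. Expect something near 85, which reaches approximately 425 and comfortably covers your aglycones. If you also need tiny fragments from metabolites below 250, collect them separately from 50. Then run the 176.032 search on the new files, confirming that it finds your heaviest standard.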